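Two equally dark patches on a colony blot invite the conclusion that induction does nothing. Yet yeast strongly secreting a protein under methanol control can stain fully without methanol, probably because slight uninduced output builds up for hours and saturates the stain. The proper blank is a strain lacking the gene.

In general, withholding a trigger does not remove an activity, and a sensitive detector may respond fully to what remains.

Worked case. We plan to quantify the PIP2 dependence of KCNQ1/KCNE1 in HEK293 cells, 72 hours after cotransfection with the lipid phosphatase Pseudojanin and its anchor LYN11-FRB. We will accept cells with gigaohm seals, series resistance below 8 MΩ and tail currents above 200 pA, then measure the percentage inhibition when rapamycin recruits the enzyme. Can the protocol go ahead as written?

Its only reference is an untriggered state, so anything that happens without the trigger goes uncounted. Rapamycin stands where methanol stood, and a channel that closes on modest lipid loss replaces the stain. Dependence may be underestimated, especially as the 200 pA threshold rejects the most affected cells.

Pseudojanin is already active before recruitment, and in the anchor's presence can leave almost no KCNQ1/KCNE1 current. Published experience is mixed, so amend the protocol to measure this. Replace the current threshold with selection by fluorescence. Record four groups without rapamycin: channel only, dead enzyme plus anchor, active enzyme plus anchor, and active enzyme without anchor. Take 10–25 cells each, two minutes after break-in, and compare current densities. If active enzyme plus anchor falls below the dead control, report the deficit, and state that rapamycin inhibition describes only the current that survived.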